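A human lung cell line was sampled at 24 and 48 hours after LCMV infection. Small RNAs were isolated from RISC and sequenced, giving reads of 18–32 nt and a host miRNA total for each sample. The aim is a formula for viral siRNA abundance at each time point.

Two sources feed the 21–23-nt count: dicing, and the upper tail of abundant 20-nt viral 5′-end fragments that seem mostly Dicer-independent. Both pass RISC purification and both favour termini, so neither purification nor masking separates them. The fragments, however, start with a non-templated G, which soft-clipped alignment exposes.

Hence split the window, measuring length with clipped bases included, into terminal reads with that G (E) and all others (U). The estimate is 1,000,000 × U ÷ host miRNA reads. Because E may contain genuine siRNAs, substitute U + E to test how much the split matters.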